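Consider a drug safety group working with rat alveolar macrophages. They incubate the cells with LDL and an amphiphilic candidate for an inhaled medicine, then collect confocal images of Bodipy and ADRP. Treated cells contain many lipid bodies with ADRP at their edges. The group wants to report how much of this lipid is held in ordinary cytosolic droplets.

**1. Do the ADRP edges establish that these are droplets?**

No. Amphiphiles may impair lysosomal processing. In macrophages fed cholesteryl hemisuccinate-enriched LDL, convincing ADRP rings can surround lipid that other evidence places in endolysosomes. Relying on ADRP could thus disguise lysosomal storage. For now, these are "ADRP-decorated neutral lipid structures".

**2. What should the group measure?**

They should co-stain LAMP-2 and take single-slice intensity profiles across those same bodies, setting the ring threshold so that droplets in an acetylated LDL control are negative. LAMP-2 peaking on either side of Bodipy indicates an endolysosome, even with ADRP present. The droplet share per cell is the volume with ADRP but no LAMP-2 ring, divided by all Bodipy volume. Double-positive and unresolved bodies are reported separately.

**3. Must this drug behave like the hemiester?**

No. The evidence comes from one mouse line and one compound at high doses, and other laboratories' results are mixed. Check your own system by electron microscopy, where loaded endolysosomes have a bilayer around dense contents and droplets have just a monolayer.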